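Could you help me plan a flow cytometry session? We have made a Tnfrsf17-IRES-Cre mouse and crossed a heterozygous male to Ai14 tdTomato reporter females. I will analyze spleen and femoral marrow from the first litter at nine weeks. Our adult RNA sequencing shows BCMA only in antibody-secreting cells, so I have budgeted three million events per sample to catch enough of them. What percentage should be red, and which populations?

A prediction of under 1%, all antibody-secreting cells, would probably be a hundredfold or more too low. Expect nearly all leukocytes in Cre carriers to be red, along with organ parenchyma. Tnfrsf17 is transiently transcribed at the 4-cell and early 8-cell stages, and a stop cassette removed that early stays absent in all descendants. The timing is inferred from embryo transcriptomes, and the labeling evidence rests on one line with one sensitive reporter, so test yours.

First, pause colony expansion. Examine blood T cells, B cells and neutrophils, plus kidney sections, alongside Cre-negative Ai14 littermates. General fluorescence in carriers alone points to embryonic Cre. Red noncarriers would, in this cross, point to germline recombination of the reporter in your breeding stock.

Next, switch to a direct BCMA reporter, which shows only recent expression. Gate all fluorescent cells, confirm that they are CD138+TACI+, and compare brightness within each isotype.

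Finally, before choosing another driver, read its expression at every stage from oocyte through early post-implantation. Even a perfectly specific adult reporter conceals an embryonic pulse.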